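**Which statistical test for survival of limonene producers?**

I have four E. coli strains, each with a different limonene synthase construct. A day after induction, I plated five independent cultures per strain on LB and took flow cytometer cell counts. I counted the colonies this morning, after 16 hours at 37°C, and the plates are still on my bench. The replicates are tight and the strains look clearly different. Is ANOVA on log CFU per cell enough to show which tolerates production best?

**Best answer**

Go on counting those same plates until every strain stops gaining colonies, and run your statistics on the final numbers. This morning's count equals the eventual count multiplied by the fraction visible at 16 hours. With product-stressed cells, colonies can trickle in for roughly five days, and that fraction can differ greatly between constructs. Your bottom strain might finish first, although being slow is no guarantee. Neither ANOVA nor tight replicates can expose a bias that every replicate of a strain shares.

Bag the plates so they stay moist, including the sparse dilutions and a blank, and leave them at room temperature. Mark newcomers every day for five days or more. Two successive days with nothing new in any strain is a sensible stopping rule. Use plates finishing at around 30–300 colonies for CFU per cell, and list each strain's time to plateau alongside.

The timing is not well established across products, so check yours by dividing each 16-hour count by its final count. The early comparison holds only if all four strains have similar ratios.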